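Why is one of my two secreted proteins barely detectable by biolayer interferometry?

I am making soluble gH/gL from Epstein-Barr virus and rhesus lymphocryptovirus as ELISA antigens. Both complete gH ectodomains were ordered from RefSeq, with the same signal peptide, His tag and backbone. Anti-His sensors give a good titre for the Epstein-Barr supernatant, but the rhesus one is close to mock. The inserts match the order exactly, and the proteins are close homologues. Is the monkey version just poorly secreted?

Compare the rhesus protein you ordered with an independently sequenced genome, one residue at a time. Matching the order only shows that the supplier copied your design.

The RefSeq gene has three extra bases near codon 614, probably from misassembly. They add one residue and change several others, removing a cysteine and introducing a proline. The frame stays open, yet expression suffers severely. That position lies within your ectodomain.

Here is how to proceed.

1. Trace where each record came from. RefSeq usually copies a single submission, so agreement with that submission confirms nothing.
2. Get an independent sequence, ideally of the same strain. A long-read sequence exists for the rhesus virus. Where none is available, sequence the gene from source DNA.
3. Align both protein versions with several homologues and examine every disagreement. Five altered residues in 700 still give over 99% identity.
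4. Watch for clustered mismatches beside a gap, missing conserved cysteines and new prolines. Read the native DNA there, because neighbouring insertions or deletions can shift the frame and then restore it.
5. Choose the version backed by independent reads and conservation, and rebuild just that segment.
6. Express the original, repaired and Epstein-Barr constructs in parallel, with the same backbone and tag and the appropriate gL. Measure supernatant dilutions within the sensor's working range, from cultures of matched cell density. Also blot lysate dilutions from equal total protein, normalising unsaturated bands to total protein.

If the repair alone restores the titre, that segment explains the shortfall. Concentrating the old supernatant cannot fix the protein. If the repair does not help, look at transfection, gL expression, solubility and real species differences.

The evidence covers one gene and gives no fold change, so measure your own recovery without assuming equal titres. Misfolding through a lost disulfide is plausible but untested, and there is no reason to distrust the whole genome.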